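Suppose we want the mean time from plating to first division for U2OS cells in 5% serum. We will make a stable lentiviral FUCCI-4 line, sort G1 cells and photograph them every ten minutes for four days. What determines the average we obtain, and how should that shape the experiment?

Each recorded time is the natural time T plus any delay d from building the line. If a fraction f of sorted cells waits an additional time w, the mean becomes T + d + fw.

H1-Maroon1 may contribute to d, yet the other three reporters distinguish all four phases without it. Sorting for brightness raises f, because cells brightest for both Cdt1 and SLBP carry quiescence or senescence markers, and their wait can last days. To approach T, therefore, delete H1-Maroon1 before packaging and draw the G1 gate to exclude the double-bright cells.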